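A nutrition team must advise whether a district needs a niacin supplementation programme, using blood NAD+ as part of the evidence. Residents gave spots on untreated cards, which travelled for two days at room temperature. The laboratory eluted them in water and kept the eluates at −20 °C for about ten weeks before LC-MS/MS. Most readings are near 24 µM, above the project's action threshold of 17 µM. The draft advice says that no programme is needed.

**Question 1. Some NAD+ was surely lost in transit. Does that make the advice safer?**

No. That argument assumes storage can only lower a reading. Expect to lose around two fifths on the journey, but water eluates can then reach roughly 1.5 to 2.7 times their starting level in the freezer. The likely cause is enzymes that withstand drying and convert related metabolites into NAD+.

The reading is approximately true concentration × card retention × uncorrected extraction recovery × eluate fold change. Suppose a resident has 16 µM, retention and recovery together are 0.6, and the eluate rises 2.5-fold. The result is 24 µM, although that person is below the threshold. These data cannot rule out a need for supplements.

**Question 2. Can the laboratory rescue the existing tubes?**

It cannot. Acetonitrile, extra internal standard and freshly made calibrators all leave the newly formed NAD+ in place. The increase also differs too much between samples for one divisor to work. The team should suspend its advice and either revisit residents or extract leftover spots, provided that the storage of those spots has been validated.

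**Question 3. How should the team obtain numbers that support a decision?**

Above all, it should stop enzyme activity before anything is stored. Collect on guanidinium-coated cards, keep them cold and extract soon, since even refrigerated ones lose about a fifth within a month. Elute with water containing labelled internal standard. Measure at once, or mix one volume of eluate with two of acetonitrile and then freeze. Treat a red eluate as a warning that enzymes may be present.

Next, validate cards and extracts separately over the survey's actual delays, with several donors, some of them low in NAD+. Compute 100 × stored concentration / initial concentration and require a two-sided range such as 85–115%. Finally, check the whole workflow against paired blood extracted immediately, especially around 17 µM. These checks matter because the evidence is narrow, and behaviour in deficient people or at −80 °C remains unestablished.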